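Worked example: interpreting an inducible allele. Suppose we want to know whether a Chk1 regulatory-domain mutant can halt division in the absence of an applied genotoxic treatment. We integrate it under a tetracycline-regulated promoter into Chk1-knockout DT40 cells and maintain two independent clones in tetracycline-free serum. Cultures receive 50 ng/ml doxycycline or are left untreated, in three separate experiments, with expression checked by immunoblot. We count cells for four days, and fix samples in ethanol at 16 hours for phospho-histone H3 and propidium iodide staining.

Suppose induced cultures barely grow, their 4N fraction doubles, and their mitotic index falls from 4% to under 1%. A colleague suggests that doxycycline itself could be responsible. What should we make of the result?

I'll start with where the doxycycline goes. Besides binding the tetracycline regulator, it can reach mitochondrial ribosomes and inhibit translation, so the colleague has a real mechanism in mind. But appreciable growth effects generally need microgram-per-millilitre concentrations, roughly twenty or more times this dose, and develop as existing respiratory proteins are diluted out. I would expect gradual slowing, often with more G1 cells. For 50 ng/ml to nearly stop growth and double the 4N fraction within 16 hours, these cells would have to be extraordinarily sensitive.

Next I follow the cells into the measurement. Could mitotic cells be left behind? DT40 grow in suspension, so there is no discarded medium carrying away rounded mitotic cells, and ethanol fixation preserves phospho-histone H3 well. Could they have died instead? DT40 undergo apoptosis readily, and death could contribute to the flat four-day counts, so I would look at the sub-G1 fraction and viability. But death alone would have to be oddly selective to enrich 4N cells while removing three quarters of the mitoses.

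I also wonder whether the 4N cells could have slipped through mitosis without dividing. DNA content cannot distinguish those from G2 cells, but a mitotic block followed by slippage would tend to raise the mitotic index first and often produce 8N cells later. Neither is described, and active Chk1 offers a direct route to G2 arrest by inhibiting Cdc25 and keeping Cdk1 inactive.

I would read this as the induced mutant halting division, most likely in G2, without applied genotoxic treatment. Giving the same doxycycline dose to the parental line carrying only the regulator is a cheap way to satisfy the colleague, and I expect it to grow normally. Claiming that the mutant is intrinsically more active than normal Chk1 would additionally require wild-type protein expressed at a matched level.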